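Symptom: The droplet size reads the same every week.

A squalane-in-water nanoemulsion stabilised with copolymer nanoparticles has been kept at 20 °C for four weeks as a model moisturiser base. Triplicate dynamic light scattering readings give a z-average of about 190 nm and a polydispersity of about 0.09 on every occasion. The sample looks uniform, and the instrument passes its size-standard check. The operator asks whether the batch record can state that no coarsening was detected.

The oil is squalane, which is practically insoluble in water. Ostwald ripening requires oil to dissolve out of small droplets and diffuse to larger ones, so it should be negligible over a month at room temperature. Steady readings are the expected result.

A flat z-average deserves suspicion when a particle-stabilised nanoemulsion contains a slightly soluble oil, such as n-dodecane. Over weeks, its distribution can broaden while the z-average hardly moves, with rising polydispersity as a warning. Such samples call for analytical centrifugation, which separates droplets by size. Here the oil gives ripening no appreciable route, and the constant polydispersity gives no hint of broadening from another cause.

Action: Accept the readings and complete the record as usual. Enter the initial and final z-averages and polydispersities with their replicate scatter, and write, "No coarsening was detected by dynamic light scattering over four weeks at 20 °C." That statement needs no additional sizing method. Keep the claim to the duration and temperature tested, and continue the normal monitoring schedule.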